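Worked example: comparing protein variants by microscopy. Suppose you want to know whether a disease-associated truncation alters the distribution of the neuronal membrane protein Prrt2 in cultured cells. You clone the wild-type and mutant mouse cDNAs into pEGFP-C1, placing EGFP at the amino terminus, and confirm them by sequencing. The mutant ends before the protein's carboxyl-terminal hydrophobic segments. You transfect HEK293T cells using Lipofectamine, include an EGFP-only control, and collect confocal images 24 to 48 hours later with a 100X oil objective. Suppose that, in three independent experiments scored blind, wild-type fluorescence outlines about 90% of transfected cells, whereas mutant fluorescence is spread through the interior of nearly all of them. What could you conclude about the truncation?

Let's sketch the protein first. We have a long amino-terminal region facing the cytoplasm and hydrophobic segments near the carboxyl terminus that anchor it in the membrane. The mutant stops before that anchor, so we would expect it to be soluble. Because EGFP comes first, both constructs still carry the label.

Could tagging and overexpression in kidney cells be misdirecting the protein? To explain our result, they would have to drive the wild type to the surface artificially or selectively keep the mutant away. Yet both share the same tag and host, the tag is far from the anchor, and there is no cleavable amino-terminal signal peptide for it to disrupt. The wild type also reaches the cell outline in about 90% of cells, as a membrane protein should. Neuronal partners could matter for synaptic targeting, but they are unlikely to make up for a missing transmembrane segment.

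We might also ask whether the mutant signal is EGFP clipped from an unstable fusion. Most of the fusion would have to be cleaved to hide a surface pool, and we have no particular reason to expect that. An anti-GFP blot would confirm its size.

So we can conclude that the truncation prevents normal plasma membrane localization of EGFP-Prrt2 in HEK293T cells, most likely by removing its membrane anchor. That supports loss of function at the membrane as a plausible disease mechanism, although how much truncated protein neurons actually make remains a separate question.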